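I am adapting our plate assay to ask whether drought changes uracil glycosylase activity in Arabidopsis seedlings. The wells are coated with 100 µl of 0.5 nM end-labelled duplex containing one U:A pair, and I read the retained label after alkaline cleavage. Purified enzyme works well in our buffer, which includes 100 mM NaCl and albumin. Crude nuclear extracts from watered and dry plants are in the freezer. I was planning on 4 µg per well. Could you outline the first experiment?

Put nonspecific competitor DNA in the buffer before you use any extract. Each well holds at most 50 fmol of substrate, and the DNA-binding proteins in 4 µg of nuclear extract may well cover it, even with salt and albumin present. Without competitor, expect feeble activity that diminishes beyond about 0.5 µg per well. A drought effect could then reflect a change in binding proteins as easily as a change in glycosylase.

Begin with herring sperm DNA at 1 µg/ml in both extracts and standards. Since plant material is new to your assay, also test several lower and higher concentrations against 4 µg of each kind of extract. Use the smallest concentration that gives the greatest cleavage while preserving the standard curve.

Next, find out whether the substrate remains reachable. Expose some wells to extract and others to buffer, then give both excess purified glycosylase before the alkali. Cleavage should be equal. If the extract wells keep more label, adjust the competitor again. This check matters because masking is an inferred explanation, and the load at which it begins may be different in seedlings.

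For calibration, describe the standards' retained signal y as a function of activity x by fitting y = A·exp(−Bx) + C. Each extract reading then gives x = −ln[(y − C)/A]/B. Dilute and repeat any sample that lies near the plateau.

Now assay 0.5, 1, 2 and 4 µg of each extract with competitor. Make the drought comparison within the range where activity per microgram is constant. A downward trend calls for another look at masking. A weak but proportional response is a reason to try a U:G duplex, which is generally processed several times faster.

Finally, include lesion-free wells, which should keep their label, and reactions with uracil glycosylase inhibitor, which should lose most of their activity if a UNG-type enzyme dominates.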